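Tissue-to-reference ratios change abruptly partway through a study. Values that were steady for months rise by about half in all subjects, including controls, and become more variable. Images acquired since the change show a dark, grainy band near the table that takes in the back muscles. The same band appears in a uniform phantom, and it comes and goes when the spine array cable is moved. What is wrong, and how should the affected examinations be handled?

The spine array almost certainly has an intermittent cable or connector fault. When elements drop out, the reference back muscle loses signal, and losing a third raises the ratio by half. Take the coil out of use and have the service engineer test each element, the cable and the socket. Swapping in a good coil will separate a coil fault from a socket fault.

Flag every examination since the last good phantom test, and inspect each blind to group, since some may be unaffected. Treat ratios from those with the band as invalid. A single correction factor won't work, because the loss varies with position and time.

If raw channel data or body coil images exist, or another reference lies well clear of the band, you may be able to salvage measurements. Validate the method on earlier scans and apply it throughout, remembering that the target tissue may also have lost signal. T2 or R2* fits may remain usable where signal is adequate.

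Otherwise, rescan where timing allows or record the values as missing. Document the fault, correct any clinical reports, and present results with and without salvaged data. After repair, confirm that phantom values return to baseline, and add a weekly check of each element.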